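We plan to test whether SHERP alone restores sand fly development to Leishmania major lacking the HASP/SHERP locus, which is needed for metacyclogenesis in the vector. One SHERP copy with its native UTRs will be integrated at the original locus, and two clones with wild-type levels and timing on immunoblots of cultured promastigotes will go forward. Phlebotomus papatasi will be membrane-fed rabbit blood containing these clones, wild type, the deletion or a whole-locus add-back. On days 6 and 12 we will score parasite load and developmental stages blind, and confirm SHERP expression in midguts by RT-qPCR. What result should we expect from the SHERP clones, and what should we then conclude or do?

The deletion removes the HASP genes as well as SHERP, so rescue requires both that the HASPs be dispensable and that one SHERP copy be expressed properly in the fly. HASPB is also strongly associated with metacyclics, so my expectation, though only a judgment, is that the clones will resemble the deletion, with reasonable loads on day 6 but few metacyclics and little stomodeal valve colonization on day 12.

Could I then call SHERP insufficient? Two clones make a clonal accident unlikely, and the whole-locus add-back tests whether the deletion can be rescued at all. Day 6 falls after bloodmeal defecation and day 12 allows a mature infection, so I can distinguish parasite loss from stalled differentiation. Blind scoring deals with staging bias.

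Expression is less secure. The immunoblots show that the construct works in culture, which reproduces midgut signals imperfectly. RT-qPCR helps, but Leishmania regulates its genes mostly after transcription, including through translation and protein turnover, so normal RNA need not mean normal protein. Stage composition also matters. If, for illustration, late stages carry ten times more transcript and fall from half the population to almost none, the pooled signal drops more than fivefold with a perfectly good construct. Low RNA could therefore be either a cause or a consequence of arrest.

A gut holding perhaps ten thousand parasites offers little for an immunoblot but plenty for microscopy. I would therefore stain smears from the planned dissections for SHERP, comparing matched stages with wild type and the whole-locus add-back, with the deletion defining background.

I expect little or no rescue, and the real risk is reading an expression failure as insufficiency. Rescue would show that SHERP suffices without the HASPs. Failure despite normal protein in the stages reached would point to a need for something else in the locus, whereas failure with low or absent protein would leave sufficiency untested.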